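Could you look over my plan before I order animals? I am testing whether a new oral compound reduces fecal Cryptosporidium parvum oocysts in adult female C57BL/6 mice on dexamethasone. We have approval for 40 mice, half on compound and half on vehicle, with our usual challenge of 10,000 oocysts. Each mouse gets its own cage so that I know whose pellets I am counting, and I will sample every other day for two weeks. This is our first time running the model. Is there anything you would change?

Yes, house them in fours. Living alone can weaken this infection so much that around four in ten controls never shed detectably, and counts fall severalfold to tens of times. Your compound would have little to reduce.

Randomize five whole cages to each arm. Mark the mice, collect pellets during ten minutes in separate clean beakers, and return them to their cagemates. Analyze by cage, keeping nonshedders. The effect's size rests on limited evidence, so pilot grouped controls first, expecting roughly nine in ten to shed, and add cages if needed.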